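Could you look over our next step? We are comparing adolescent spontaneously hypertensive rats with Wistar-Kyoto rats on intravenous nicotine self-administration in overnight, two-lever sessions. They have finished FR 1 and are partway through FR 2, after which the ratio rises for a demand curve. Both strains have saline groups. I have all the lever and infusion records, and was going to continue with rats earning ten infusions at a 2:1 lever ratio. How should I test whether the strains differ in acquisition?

Move every rat with substantial nicotine intake into the demand phase, including those that miss 2:1, and let your saline groups define substantial. Pressing both levers probably supplies enough drug while it is cheap, and some rats show a preference only at higher ratios. Removing them can make a strain that discriminates slowly look like one that seldom acquires.

Write down these rules for both strains now.

1. Confirm that the saline groups have the same cues and schedules as the nicotine groups. Abandon the ten-infusion cutoff, because an active rat may exceed it overnight without any drug.
2. Starting at session three, score rolling three-session windows. Discrimination means that active presses average at least twice inactive presses. Sufficient intake means that average infusions exceed the upper 95% confidence limit of that strain's saline mean for those sessions. Calculate it as mean + t × SD/√n, where n is the number of controls and t has n − 1 degrees of freedom.
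3. Test patency after FR 2 and exclude catheter failures.
4. Advance the rats that meet both criteria and the rats that fail only discrimination.
5. Choose an escalation window in advance, such as three consecutive sessions. Rats first reaching 2:1 there are late acquirers, and their demand data count. Leave intake out of this decision, as consumption declines with cost.
6. Classify low-intake rats and those that never discriminate as non-acquirers.
7. Compare strain proportions after FR 1, after FR 2, and with late acquirers included.

The evidence behind this plan is slim, so check it in your animals. Tabulate which criterion each rat missed, analyze demand with and without late acquirers, and compare intake in all rats and in acquirers alone. Put the saline rats through both criteria too, since individuals can exceed a confidence limit for a mean.

If a gap closes, it may reflect delayed discrimination, but that does not establish equivalence. Practice, exposure, and age also rise along with the ratio. For a claim about speed of acquisition, use the early classification.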